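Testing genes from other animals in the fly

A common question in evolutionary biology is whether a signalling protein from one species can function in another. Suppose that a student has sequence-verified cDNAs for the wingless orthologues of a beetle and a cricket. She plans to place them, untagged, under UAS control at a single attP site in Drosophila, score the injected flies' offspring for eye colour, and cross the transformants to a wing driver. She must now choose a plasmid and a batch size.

A count of transformants reflects survival as well as integration, because only injected animals that live to breed can found a line. Several untagged fly Wnts, including Wg, can kill those animals when carried in pUASTattB, although no Gal4 is present. Low constitutive transcription from the hsp70 promoter is thought to be responsible. Increasing the batch size, the usual answer to low yield, may then achieve nothing, and the same goes for cooling or using less DNA.

The student should therefore begin with an attB UAS plasmid that has a gypsy insulator at either end of the cassette. She should use it at one site for both orthologues and a harmless reporter, injecting some 200 to 300 embryos apiece.

Applying this precaution to other insects' proteins is an extrapolation, and even fly Wg succeeds in the standard vector in some laboratories. She checks by following each batch through hatching, pupation, breeding and founder recovery. Normal survival permits more injections, whereas selective loss of larvae or pupae calls for redesign. Finished lines are examined first without a driver and then with one.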